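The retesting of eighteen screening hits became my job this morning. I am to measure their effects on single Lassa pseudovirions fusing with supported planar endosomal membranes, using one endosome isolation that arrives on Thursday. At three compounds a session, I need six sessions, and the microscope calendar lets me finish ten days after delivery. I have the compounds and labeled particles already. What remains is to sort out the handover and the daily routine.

My first move is to ask that the endosomes go straight to 4 °C. I would normally freeze aliquots at −80 °C, but that risks badly formed membranes where docking looks fine and fusion is gone. A control would reveal the loss too late to save my batch. Ten days fits inside the two weeks that refrigeration allows, although I should expect fusion to slip by up to about a quarter. Since that is approximate, I will inspect each session's new membranes for smoothness and compare every hit with vehicle fusion measured that day.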